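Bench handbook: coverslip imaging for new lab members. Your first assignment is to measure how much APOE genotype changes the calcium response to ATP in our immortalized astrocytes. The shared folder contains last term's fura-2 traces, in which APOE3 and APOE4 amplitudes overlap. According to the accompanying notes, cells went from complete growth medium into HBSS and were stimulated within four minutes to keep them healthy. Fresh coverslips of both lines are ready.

Those four minutes in HBSS matter, because even brief serum loss can raise APOE3 peaks enough to close a roughly 2.5-fold gap.

1. Wash and rest loaded cells for 20-30 minutes in medium with 10% FBS, so they recover from loading.
2. Include 10% FBS in the perfusate and ATP solution, so withdrawal never begins.
3. Give separate coverslips five minutes in HBSS, returning some to serum for five minutes. Look for a reversible rise in APOE3 alone, since the evidence covers only one pair of lines.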